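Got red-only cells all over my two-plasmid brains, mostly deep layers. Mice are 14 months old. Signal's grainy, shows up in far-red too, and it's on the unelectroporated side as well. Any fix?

That's almost certainly lipofuscin, the autofluorescent pigment that accumulates in aging neurons. Grainy signal that extends into far-red and appears in the unelectroporated hemisphere is typical at 14 months. To confirm, image an unstained section, where the same granules should light up in several channels.

I'd try these in order:

1. Use TrueBlack, diluted to 1x in 70% ethanol, for about 30 seconds, then rinse well in PBS. Treating before immunostaining preserves signal best, but subsequent steps must be detergent-free. Otherwise, apply it after staining. Use an aqueous mountant.
2. For a cheaper option, use filtered 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes after staining. It can add red and far-red background.
3. If ethanol dims your fluorescent proteins, try 1 to 5 mM copper sulfate in 50 mM ammonium acetate, pH 5, for 10 to 60 minutes, then return to PBS.

All three can reduce real signal, so test spare sections and boost with anti-RFP and anti-GFP if needed. Spectral unmixing is the fallback if quenching costs too much brightness.

For existing images, use the far-red channel, if otherwise empty, to mask the granules. Count a cell as red only if it has a smooth fill through the soma or processes, since real transfected neurons contain lipofuscin too.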